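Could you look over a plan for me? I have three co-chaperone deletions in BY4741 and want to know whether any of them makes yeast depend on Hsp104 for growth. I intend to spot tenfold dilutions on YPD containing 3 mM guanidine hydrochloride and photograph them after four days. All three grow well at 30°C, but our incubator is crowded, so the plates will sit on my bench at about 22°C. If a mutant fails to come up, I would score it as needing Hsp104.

Make room in the 30°C incubator. At about 22°C, 3 mM guanidine hydrochloride inhibits colony growth of wild-type laboratory yeast on rich agar, BY4741 included, and can stop it entirely. At 30°C the same dose barely affects growth. An empty row on your bench could therefore have nothing to do with the deletion. Nor would it show a need for Hsp104, which normal cells grow well without.

Run the experiment this way:

1. Dissolve the guanidine hydrochloride in water. Split one batch of YPD agar, bring half to 3 mM (3 mL of a 1 M stock per liter), and leave half without drug.
2. Grow the parent and the three mutants, match their densities, and make your tenfold dilutions.
3. Spot all four strains on both kinds of plate.
4. Incubate the plates together at 30°C.
5. Compare each strain with its own drug-free spots, then ask whether any mutant loses more growth than the parent does.
6. Test each such mutant with an HSP104 deletion or a dominant-negative allele before calling it Hsp104-dependent.

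Should a later question require the cold, begin by spotting dilutions of one wild-type culture on a single batch of 0 and 3 mM plates, at both the working temperature and 30°C. At 22°C, expect inhibition only on the cool drug plate, which indicates cold toxicity. Inhibition at both temperatures would call for checking the stock and strain, while none would let you keep 3 mM. The first thing to try against cold toxicity is 0, 0.5, 1, 2 and 3 mM at your actual temperature and plating density. Take the highest dose that leaves wild type nearly normal and confirm that it still inhibits Hsp104, since there may be no dose that does both.

Your present question needs no cold step, so spot all four strains on 0 and 3 mM plates and grow them at 30°C.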